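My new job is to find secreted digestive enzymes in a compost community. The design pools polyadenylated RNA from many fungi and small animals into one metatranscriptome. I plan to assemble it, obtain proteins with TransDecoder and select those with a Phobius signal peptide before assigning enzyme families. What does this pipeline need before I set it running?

Each protein here will come from a reconstructed transcript, with its start chosen by software, and Phobius will see only that predicted sequence. In ribbon worm toxin searches built this way, some candidates get an N-terminal membrane helix in place of the expected signal peptide and fall out at the filter. Pooling organisms gives me no reason to think my enzymes are exempt.

The main thing, then, is to save proteins with an early helix and no signal peptide before selection. I will restart each at the methionine closest to that helix, dropping the preceding residues, keep a table of the changes and repeat Phobius.

An unselected compost proteome is a long way from those worm candidates, so the step has to earn its place. I will align a sample of the proteins that switch calls with curated homologs. Provided those homologs are secreted and start near my chosen methionines, I will install the step before the filter and carry the new positives forward with the original ones as putative secreted proteins.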